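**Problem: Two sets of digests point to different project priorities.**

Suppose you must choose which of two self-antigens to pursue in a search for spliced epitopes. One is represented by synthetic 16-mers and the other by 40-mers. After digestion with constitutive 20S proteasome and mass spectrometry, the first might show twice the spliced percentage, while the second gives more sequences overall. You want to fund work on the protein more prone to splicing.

**Cause:** Shorter substrates yield proportionally more products retaining an original end. About half of these score as spliced, against an eighth of internal products, which flatters the 16-mers.

**Fix:** Subtract enzyme-free products. Because digested impurities escape that control, also exclude junctions present in faulty starting chains, and verify decisive products with independently synthesized material. Using one length cutoff, calculate terminal and internal spliced shares separately. If one antigen leads among internal products, favor it. If the internal shares are similar, choose on biological grounds.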